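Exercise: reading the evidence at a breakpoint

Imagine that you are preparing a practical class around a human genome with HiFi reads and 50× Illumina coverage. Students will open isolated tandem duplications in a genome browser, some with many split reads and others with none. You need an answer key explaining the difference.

Most instructors would first point to the repeat track and say that the junction matches the reference. Usually, however, an unsupported duplication has a distinguishable junction that few reads cover correctly.

Have students make two measurements on an accurate HiFi consensus. They should calculate the proportion of read-sized junction windows that align better when the reference includes the duplication, then count real reads crossing that junction perfectly. Compare those counts with the supported examples. Accept "looks like the reference" for proportions under 0.3, and award full marks only for answers using both measurements.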